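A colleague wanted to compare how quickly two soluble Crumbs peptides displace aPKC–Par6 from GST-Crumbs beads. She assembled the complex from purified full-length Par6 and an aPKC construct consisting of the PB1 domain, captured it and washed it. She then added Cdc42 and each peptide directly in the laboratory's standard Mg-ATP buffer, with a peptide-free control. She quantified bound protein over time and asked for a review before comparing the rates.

Direct addition misleads when a kinase stalled on its substrate loses ADP during isolation, as aPKC on Lgl appears to. ATP then causes release without the regulated step, and the beads need Mg-ADP beforehand.

Her aPKC, however, is only the PB1 domain. It has no kinase nucleotide pocket and cannot phosphorylate anything, so there is no product state to restore. Her procedure is sound as it stands. She should normalize the bound signal to bait and to time zero, fit the decays, and compare each peptide with the peptide-free control.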